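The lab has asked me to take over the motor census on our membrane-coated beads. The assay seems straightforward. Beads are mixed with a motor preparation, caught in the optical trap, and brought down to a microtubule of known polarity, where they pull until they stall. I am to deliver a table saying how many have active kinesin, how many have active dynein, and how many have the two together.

A quick table would list many beads as having one motor when they have two. It would treat a string of matching stalls as repeated confirmation, although only about a tenth of a half-micron bead's surface is within reach of the track. Engaged motors and the nearby glass probably hinder rotation, though that explanation is unproven.

I therefore need several orientations per bead. After each recording I'll lift the bead clear, release it from the trap for a moment to tumble, and bring the very same bead back to the same microtubule. Once I've seen convincing stalls both ways, I can stop.

Otherwise, my evidence is n, the number of placements with activity. For similar beads sampled independently, the risk of overlooking a motor is pⁿ + (1−p)ⁿ, with p initially taken from the plus-end share of one-way first placements. Getting below 5% takes six placements for an even split and fourteen for a four-to-one split.

My table will show n for every bead. Anything tested only once gets an observed direction, with no claim that the other motor is missing.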